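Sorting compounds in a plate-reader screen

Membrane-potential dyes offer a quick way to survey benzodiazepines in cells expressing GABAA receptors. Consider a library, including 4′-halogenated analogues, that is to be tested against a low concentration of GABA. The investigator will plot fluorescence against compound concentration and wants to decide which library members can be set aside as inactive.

Retest every apparent negative from 0.96 to 3000 nM, with and without 3000 nM flumazenil, in four or more independent runs. Look for responses smaller than those of GABA-plus-flumazenil wells. Under patch clamp, some 4′-halogenated benzodiazepines inhibit human α1β2γ2 receptors with flumazenil present despite having flat curves alone. A dye may not resolve this, so check drops and 4′-halogenated negatives electrophysiologically with the same two arms. Describe confirmed decreases as inhibition in the presence of flumazenil, and set aside only compounds that remain flat under both conditions.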